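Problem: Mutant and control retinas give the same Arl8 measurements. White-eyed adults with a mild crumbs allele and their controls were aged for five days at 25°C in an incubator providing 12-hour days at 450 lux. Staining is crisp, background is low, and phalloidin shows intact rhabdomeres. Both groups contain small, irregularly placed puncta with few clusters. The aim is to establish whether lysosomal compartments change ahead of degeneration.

Most people first lower the detection threshold, but that cannot reveal an enlargement that was never induced. The defect depends on light. Controls lacking both Arl8 rows and clusters point to days that were too dim.

1. Set the lamps to deliver 2,100–2,500 lux at the vials, retaining the 12-hour dark period. This allele keeps its retina intact for ten days under that cycle.
2. Age fresh adults for five days on food with carotenoids, and dissect both groups midway through the light period.
3. Inspect the controls. Rows near the rhabdomere bases indicate suitable lighting. Frequent large clusters suggest overexposure or a night-time leak, which can also mask the difference.
4. Recheck mutant rhabdomeres, then compare spot size and intensity per retina against same-experiment controls. Counts and aspect ratios do not separate these genotypes.
5. Confirm that any increase disappears in siblings housed in darkness.

The lowest effective brightness is unknown, so let the control pattern guide lamp adjustments. Pilot other mutants separately. Some deteriorate within ten days at 1,200–2,000 lux despite dark nights, while some show other endolysosomal defects in room light.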